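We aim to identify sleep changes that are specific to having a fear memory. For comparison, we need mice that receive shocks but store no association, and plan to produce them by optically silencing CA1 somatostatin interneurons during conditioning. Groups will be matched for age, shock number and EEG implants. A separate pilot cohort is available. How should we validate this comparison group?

This group is defined by an absence, and the treatment meant to produce that absence is present just when learning would occur. Such a treatment can become the route into a memory that it was supposed to prevent. Loss of dendritic inhibition probably favors certain pyramidal cells for recruitment, and everyday cues may reactivate them weakly. Your supposedly memory-free mice could thus carry an association, and you might subtract away the very sleep changes you seek.

Low laser-off freezing is insufficient validation, since fear may surface once the same cells are silenced again. Laboratories have had differing outcomes, so use the pilot to find out.

A day after conditioning, test each mouse in an unfamiliar context and in the training context, balancing the order. Deliver no shocks. Record a two-minute baseline, three minutes of the training light, and two minutes of recovery. Finish with a laser-off test in the training context. Include illuminated fluorophore controls and opsin mice shocked without light. If light reversibly raises freezing only in the paired mice, in either context, they formed a memory and cannot serve as your comparison group.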